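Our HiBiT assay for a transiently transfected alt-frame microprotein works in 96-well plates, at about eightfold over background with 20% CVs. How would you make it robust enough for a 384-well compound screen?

I'd start by replacing transient transfection with a stable line, since transfection is probably your main source of variation. Eightfold is enough, but 20% CVs on both controls give a Z′ of about 0.2. Getting to 10% brings that to about 0.6.

Make a low-MOI lentiviral pool, keeping the native frame context if you're screening for translation effects, and freeze one large assay-ready batch. An endogenous knock-in is better for native regulation, if it's bright enough. If expression must stay transient, transfect in bulk, pool and freeze.

Titrate 2,000 to 8,000 cells in 25 µL in solid white plates, using an automated dispenser. Rest them for 30 minutes at room temperature before incubating to reduce edge effects, and keep DMSO constant at 0.5% or less. Equilibrate plates to room temperature, add an equal volume of lytic reagent, shake and read after a fixed ten minutes or so.

Give each plate at least 16 DMSO wells and 16 control wells, trying cycloheximide for decreases or a proteasome inhibitor for increases. Look for Z′ above 0.5 on three separate days, then pilot about 1,000 compounds in duplicate.

Add a fluorescent viability read before lysis, and counterscreen against an unrelated HiBiT protein to remove luciferase and general expression inhibitors. A matching main-frame reporter will show which hits are frame selective.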